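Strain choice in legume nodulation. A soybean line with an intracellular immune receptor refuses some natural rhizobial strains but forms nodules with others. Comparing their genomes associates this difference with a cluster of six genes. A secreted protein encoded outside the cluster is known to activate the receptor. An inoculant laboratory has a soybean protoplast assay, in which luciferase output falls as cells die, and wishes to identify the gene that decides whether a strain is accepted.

Test each candidate from the outset for its ability to prevent death as well as cause it. A genome comparison finds only what varies. If all strains make the activating protein, or trigger, the cluster may encode a suppressor that works only in accepted strains. Paired with the receptor alone, a suppressor has nothing to suppress and looks inert.

First examine the trigger's presence, sequence and expression across strains. An intact, expressed copy in accepted strains points towards suppression. Clone the trigger and both alleles of every candidate that differs in protein or expression, however slightly, omitting any signal peptides.

Next confirm that receptor plus trigger kills soybean protoplasts, since another species may lack signalling partners. Lower the receptor DNA if it kills unaided. Then transfect the following together, keeping the trigger dose fixed and filling gaps with a neutral construct.

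- Receptor alone gives the baseline, B.
- Receptor and trigger give the death reference, D.
- Receptor and each allele test recognition.
- Receptor, trigger and each allele give S, the suppression reading.
- Matching mixtures without receptor reveal toxicity or general effects on luciferase.

Within each preparation, calculate fractional rescue as (S − D)/(B − D). Zero means no protection and one means full protection. Suppression explains acceptance if the accepted strain's allele rescues, even partly, the refused strain's allele does not, and neither shifts the baseline. Receptor-dependent death with only the refused strain's allele means ordinary recognition. Binding or phosphorylation cannot settle the matter, because unrecognised variants can show both.

Finally, check that the tested alleles predict nodulation across the collection, counting other variants as untested. Retest in other soybean backgrounds, where a suppressor might activate another receptor. Support for this design comes from overexpression and genetic association in a fungal disease and does not establish that mutualists behave alike, so let the two tests decide.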